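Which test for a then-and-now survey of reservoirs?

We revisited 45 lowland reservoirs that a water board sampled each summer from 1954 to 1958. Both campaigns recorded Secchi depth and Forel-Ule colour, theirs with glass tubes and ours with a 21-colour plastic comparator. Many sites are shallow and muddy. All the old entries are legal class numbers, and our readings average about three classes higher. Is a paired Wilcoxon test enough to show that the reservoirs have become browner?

Best answer: First establish that the old crews could record brown. The scale combines two sets, Forel (1-11) and Ule (12-21), and surveys may have carried only the first without saying so. Brown water then became 11 or less, or a blank. Pairing preserves that error.

For each year, count the samples with Secchi depths of about 2 m or less, and call that n. From your own campaign, calculate p, the share of comparable samples reaching 12. Compare n × p with the number of old readings that actually reach 12. If you expect dozens and find almost none, treat that year as probably capped. Crowding at 11 or extra blanks adds support.

Green blooms can also be turbid without reaching 12, so compare campaigns at matched reservoir, season and Secchi depth. A ceiling that has lifted everywhere with transparency unchanged points to equipment.

Drop capped years entirely, since removing only muddy samples biases the baseline towards clear water. If all five years go, abandon the colour comparison and run your paired test on Secchi depth.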